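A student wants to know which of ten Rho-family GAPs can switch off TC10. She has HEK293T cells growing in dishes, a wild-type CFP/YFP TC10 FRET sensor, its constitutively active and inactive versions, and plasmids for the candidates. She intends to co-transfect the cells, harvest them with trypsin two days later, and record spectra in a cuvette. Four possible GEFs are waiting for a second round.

The starting signal of a wild-type sensor can depend on how the cells are prepared. Overexpressed TC10 sensor reads nearly fully active in attached HEK293T cells, and trypsinization alone brings it down to baseline.

**Question 1. What would her plan miss?**

It would miss real GAPs. With sensor alone already at the floor, they could lower the signal no further. Harvesting every sample identically would not restore the lost range, and she cannot assume that ice would preserve it.

**Question 2. How should she test the ten GAPs?**

She should measure cells that remain attached.

1. Grow them on a coated, readable plate. Alongside the candidates, include sensor alone, both mutant sensors, p190RhoGAP as a positive control, Rap1GAP1 as a negative control, and a sensor-free blank.
2. At about 48 hours, rinse gently, fix in 3.7% formaldehyde for 15 minutes, and wash with PBS. Check against live attached wells that fixation preserves the range.
3. Read several positions per well from below under PBS, exciting near 433 nm and collecting from 450 to 600 nm. Use widefield ratio imaging if background is excessive.
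4. Subtract the blank and calculate R as emission at 527 nm over emission at 475 nm.
5. Calculate (R − R_inactive)/(R_active − R_inactive) for sensor alone. It should be near one. If it is near zero, or p190RhoGAP fails, negatives are uninformative.
6. Compare candidates with sensor alone in at least three independent transfections, using both full-length proteins and catalytic domains where possible. A hit need not act directly.

**Question 3. Should she prepare the GEF samples the same way?**

No. Attached cells leave little room for an increase, so she should trypsinize these samples and look for a raised ratio in suspension. The drop is established only for this sensor and cell line, so with any other pairing she should first compare attached and detached cells alongside the mutants.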